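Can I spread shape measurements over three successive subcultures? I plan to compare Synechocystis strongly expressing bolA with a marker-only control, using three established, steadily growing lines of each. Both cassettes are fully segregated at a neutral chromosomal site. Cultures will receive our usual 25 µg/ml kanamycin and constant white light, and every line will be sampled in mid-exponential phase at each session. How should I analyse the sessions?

Best answer: Growth phase often confounds cell size, but you are matching it throughout. The other thing that catches the eye is a potentially harmful protein being expressed under routine selection for several passages. When its gene rides on a replicating plasmid, strong selection probably drives up copy number and overloads the cells. That would explain why plasmid-borne bolA limits wild-type Fremyella diplosiphon to about 3.5 µg/ml kanamycin instead of 50. Doses for such strains are judged by lysis over repeated transfers, since initial growth overstates them.

This requires a plasmid whose numbers selection can raise. Your cassette already occupies every chromosome copy, so the argument does not apply. Keep 25 µg/ml and run all three sessions. Calculate a mean for each line at each session, then fit genotype and session as fixed effects and line as a random effect, giving three biological replicates per genotype.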